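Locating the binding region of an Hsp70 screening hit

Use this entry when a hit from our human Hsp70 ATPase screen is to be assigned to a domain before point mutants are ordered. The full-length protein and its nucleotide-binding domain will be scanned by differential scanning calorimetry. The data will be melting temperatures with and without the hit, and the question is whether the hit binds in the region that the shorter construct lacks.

1. Dialyze both proteins against the same buffer, and prepare samples at 7.5 µM with 1% DMSO. Small solvent differences matter when shifts are small.

2. Prepare vehicle, 100 µM hit, 100 µM ADP and 100 µM CHAPS samples for each protein. ADP shows that the protein responds to a known ligand. CHAPS is the essential comparison, because this detergent adds 1–2°C to the melting temperature of full-length Hsp70 and nothing to that of the isolated domain. A hit that does likewise has not demonstrated a pocket.

3. Scan everything in triplicate and subtract the matching construct's vehicle mean, since each construct has its own baseline. Use your measured CHAPS shifts for comparison, as findings vary from lab to lab.

4. Record "site unresolved" if CHAPS reproduces the hit's pattern. If the hit's shift needs the deleted region and CHAPS has no effect or the opposite one, record "candidate region". Retain the hit in both cases. The compound PES matches CHAPS in these melts yet still modestly inhibits Hsp70-driven refolding.

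5. Test for saturation in both cases, because melts at one concentration cannot show it. On the surface plasmon resonance instrument, pass twofold dilutions over both proteins, starting at 200 µM or the highest soluble concentration below that. Include the known ligand so that an inactive surface is not mistaken for absent binding. If you use isothermal titration calorimetry instead, subtract the heats of dilution.

6. Multiply the immobilized protein response by the hit's molecular weight and divide by the protein's. A plateau above this value is too large for one site. A curve without a plateau could reflect either a weak site or nonspecific binding.

7. Order mutants only when you have saturable, domain-dependent binding or structural evidence for the site. Otherwise, register the hit as active with no assigned site and hold the order.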